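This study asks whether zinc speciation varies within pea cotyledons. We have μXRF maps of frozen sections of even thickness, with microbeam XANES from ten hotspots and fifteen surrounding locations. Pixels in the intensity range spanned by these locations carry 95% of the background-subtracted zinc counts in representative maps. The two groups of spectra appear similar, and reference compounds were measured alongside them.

We will compare hotspot and surrounding spectra directly. Such agreement can mislead when all measurable locations are enriched and much of the metal lies in unsampled dilute tissue, in which case tissue-wide claims require bulk XANES. Here the sampled range carries 95% of the zinc, leaving no large hidden pool. We will therefore calibrate and normalize all spectra identically, fit them with one set of references, and compare the fitted fractions between groups. Agreement within uncertainty will be reported as no detectable variation in speciation across the cotyledon.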